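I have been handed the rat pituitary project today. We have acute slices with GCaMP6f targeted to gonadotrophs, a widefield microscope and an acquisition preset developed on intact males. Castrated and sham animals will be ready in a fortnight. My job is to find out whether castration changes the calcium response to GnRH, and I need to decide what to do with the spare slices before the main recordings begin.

I should use them to find out whether the preset suits both groups. In mouse arcuate kisspeptin neurons, gonadectomy can increase resting GCaMP6f fluorescence severalfold without an obvious increase in indicator protein. That evidence is narrow, and I cannot assume it extends to rat gonadotrophs. Still, if it does, the preset could truncate my GnRH peaks.

I will image both groups at one nonsaturating setting, compare background-subtracted fluorescence during quiet periods, and then try my highest GnRH concentration. If the peaks fit and the dimmer cells stand clear of noise, one setting will do.

Otherwise, I will leave exposure and gain alone and change the light to align baseline histograms, starting with the 90th percentile below about 30% of the detector's range. I will recheck peaks and bleaching and meter the light, so that (fluorescence − camera offset)/(power × exposure) gives approximate comparable brightness.

Responses will be (F − F0)/F0, bearing in mind that a higher resting F0 reduces this ratio. Brightness alone will not tell me whether expression or calcium has changed.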